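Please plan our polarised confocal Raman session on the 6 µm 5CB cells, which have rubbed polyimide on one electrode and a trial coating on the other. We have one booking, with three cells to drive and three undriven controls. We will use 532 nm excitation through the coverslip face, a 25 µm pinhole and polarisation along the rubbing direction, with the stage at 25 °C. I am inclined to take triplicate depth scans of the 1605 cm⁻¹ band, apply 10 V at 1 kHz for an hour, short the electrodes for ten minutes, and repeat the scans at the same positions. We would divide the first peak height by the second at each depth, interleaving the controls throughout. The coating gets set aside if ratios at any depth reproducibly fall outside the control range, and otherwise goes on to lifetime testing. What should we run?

My ratio will report only what survives ten minutes with the electrodes shorted. A 6 µm layer of 5CB should relax in a fraction of a second, so ordinary switching will be long gone, and a remaining difference would suggest altered anchoring or trapped defects. That is what I want to screen for. Heating from the drive should be slight, and 25 °C leaves about ten degrees before clearing.

Birefringence and refraction will distort the depth profile, so I cannot expect to resolve a thin interfacial layer. But fixed distortions largely cancel at matched positions, and changed anchoring should bend the director well into the cell. The polyimide may scatter near 1605 cm⁻¹, though it is too thin to matter much. I could miss a small tilt because intensity changes slowly when the director lies near the polarisation, but a coating that passes still faces lifetime testing.

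Wrongly discarding a good coating bothers me more. Three controls define a narrow range, and triplicate scans do not give me more cells. Even with no effect, all three driven cells would fall on the same side of that range about one time in ten at a given depth, and I am looking at several depths. Slight focus drift could add large excursions at the walls, where the signal falls steeply. Interleaving handles shared laser drift, but probably not each cell's repositioning error.

I will run the session as planned and tighten only the analysis. Before dividing, I will align each pair of profiles on the cell boundaries and keep the depths between the half-height edges. I will set the coating aside only if all three driven cells shift the same way at adjacent depths, clearing the control range by more than its own width. Otherwise it goes on to lifetime testing.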